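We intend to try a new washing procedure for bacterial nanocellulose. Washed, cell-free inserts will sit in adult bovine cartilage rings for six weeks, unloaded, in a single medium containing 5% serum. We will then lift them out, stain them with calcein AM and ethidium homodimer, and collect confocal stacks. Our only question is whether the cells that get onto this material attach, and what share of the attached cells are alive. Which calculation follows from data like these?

Most people would first divide live cells by all attached cells, and here that is correct.

Implant counts can mislead when they are used to rank treatments for recruitment. In long bovine cultures, untreated discs can have more surface erosion as well as more implant cells than discs given TGF-β1. Not every lab finds this, so such rankings call for checking erosion in one's own sections. This experiment has one medium and asks only about cells that have already arrived, which leads to the following calculation.

1. **Define what is observed.** Rinse each insert gently and in the same way before staining, so that loose cells are removed. Let N be the number remaining in the imaged fields. Their retention on the material is the evidence of attachment.

2. **Separate the outcomes.** Count calcein-positive cells without ethidium-stained nuclei as live, L, and cells with ethidium-stained nuclei as dead, D. Then N = L + D. Use field positions chosen in advance and the same imaging settings throughout.

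3. **Relate the counts to the question.** If a proportion p of attached cells is alive at harvest, the expected live count is pN. The estimate of p is therefore L/(L + D). This describes the cells present, and calculating it requires no knowledge of where they came from.

4. **Combine fields.** Sum L and D over each insert before dividing, so that a nearly empty field does not weigh as much as a crowded one. Record an insert with no cells as empty, since it has no live fraction.

5. **Summarize independent samples.** Average the insert fractions for each animal, and then give the mean and spread across animals.

Run the assay as designed, show representative images of attached cells, and report L/(L + D) as their viability at six weeks.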